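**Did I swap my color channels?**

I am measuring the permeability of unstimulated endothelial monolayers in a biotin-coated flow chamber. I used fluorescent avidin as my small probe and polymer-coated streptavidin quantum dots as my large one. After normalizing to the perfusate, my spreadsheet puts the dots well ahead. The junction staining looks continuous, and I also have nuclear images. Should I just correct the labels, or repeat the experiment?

**Best answer**

Check the labels against your acquisition settings, but do not swap them because of the ranking. That order is plausible. Avidin, which is about the size of albumin, passes between cells. Coated streptavidin dots seem to pass through them, escaping junctional sieving, and can show roughly four times the apparent permeability. Bigger means slower only along a shared route.

The most useful thing you can do is merge your tracer images with the junction and nuclear images. Signal spread over cell bodies, with holes at the nuclei, points toward a transcellular route. Lines and corner spots point to junctions. High dot flux alone does not show that your junctions leak.

To confirm the numbers, run the assay this way.

1. Test a dilution series in empty coated chambers to establish linear fluorescence and ample spare binding capacity.
2. Perfuse the cells with roughly 0.1 µM probe in 1% albumin, and record the luminal signal as I₀.
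3. Collect substrate images every two minutes over about twenty minutes, with a short flush before each.
4. Fit a line to the captured signal, I. Bound probe accumulates, so use the slope in P = (dI/dt)(V/A)/I₀. V/A equals ab/[2(a+b)] for width a and height b, and both signals must represent amounts in one segment.
5. After the baseline series, apply 10 nM platelet-activating factor and repeat the merge, since resting avidin deposits are hard to see.
6. Strip off the cells or include a biotin-free chamber. Dots stuck inside thin cytoplasm can mimic dots captured underneath, so their permeability stays "apparent" until you check.
7. Stain a parallel culture with lectin. A damaged glycocalyx can raise dot permeability severalfold with little change for avidin.

The dots' amphiphilic coating might explain their behavior, but that is unproven. The evidence is also too narrow to promise the same ratio with your cells or another coating.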